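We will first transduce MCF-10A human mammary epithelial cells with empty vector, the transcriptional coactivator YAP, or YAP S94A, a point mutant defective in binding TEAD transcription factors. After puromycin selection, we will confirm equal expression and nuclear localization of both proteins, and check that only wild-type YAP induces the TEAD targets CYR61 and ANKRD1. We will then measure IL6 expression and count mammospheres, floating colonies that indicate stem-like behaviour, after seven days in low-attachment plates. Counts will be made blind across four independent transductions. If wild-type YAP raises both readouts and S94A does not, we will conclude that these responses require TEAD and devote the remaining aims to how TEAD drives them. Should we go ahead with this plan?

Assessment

A mutant can fail simply because it is unstable or excluded from the nucleus, but the expression and localization checks cover both possibilities. Mammosphere counts can be inflated by clumping or subjective scoring, yet blind counts across four transductions, with a vector control and a separate IL6 readout, should make a large difference believable. I expect the comparison itself to be reliable.

The harder question is what that difference would mean. It would show that the responses need something disrupted by changing serine 94. That residue makes hydrogen bonds with TEAD, but it lies in a flexible region of YAP, a coactivator that works with several transcription factors. Such regions can use the same residues to contact different partners, so the substitution could remove another interaction too. Loss of CYR61 and ANKRD1 induction confirms that TEAD binding is impaired, while saying nothing about whether anything else is.

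If I suppose that YAP drives IL6 and spheres through another factor needing the same surface, every planned result comes out identically. Wild-type YAP works, S94A fails, both are nuclear, and the TEAD targets behave as expected. Nor does having two readouts separate the explanations, because IL6 can itself promote sphere formation. The explanations diverge only when TEAD is removed while YAP stays intact, which should abolish the responses in one case and spare them in the other. TEAD remains a plausible mediator, but all the remaining aims would rest on an untested assumption about the mutant.

I would run the experiment, but I am confident that it cannot establish a TEAD requirement alone. Before committing the later aims, deplete the TEAD family together in cells expressing wild-type YAP, using two independent reagent sets, and verify that CYR61 and ANKRD1 induction collapses while YAP stays nuclear. Commit to TEAD only if IL6 and sphere formation fall too, and look for another partner if they persist.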